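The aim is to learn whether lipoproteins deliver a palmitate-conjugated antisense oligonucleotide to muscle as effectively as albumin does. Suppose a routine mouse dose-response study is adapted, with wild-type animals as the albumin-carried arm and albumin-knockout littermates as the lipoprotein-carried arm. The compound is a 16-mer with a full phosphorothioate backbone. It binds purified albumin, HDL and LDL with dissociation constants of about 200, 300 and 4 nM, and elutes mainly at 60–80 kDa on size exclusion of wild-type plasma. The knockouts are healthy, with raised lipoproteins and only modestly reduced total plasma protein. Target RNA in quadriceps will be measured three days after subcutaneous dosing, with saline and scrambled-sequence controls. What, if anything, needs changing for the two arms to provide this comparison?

If lipoproteins deliver as well as albumin, we'd expect overlapping dose-response curves. But we'd also get those if some other protein took over in the knockouts, so let's work out where the compound goes.

In wild-type plasma, roughly 500 µM albumin divided by its dissociation constant gives a binding weight of about 2,500. Several micromolar HDL and perhaps 0.1 µM LDL each give a few tens. So albumin should dominate despite LDL's tighter binding, which fits your elution profile.

Now take albumin away. Raised lipoproteins win among the three carriers you tested, but plasma holds many more. Albumin is normally about half of plasma protein, so a modest fall in the total means other proteins have increased. And a full phosphorothioate backbone binds many proteins without help from the palmitate. One present at 3 µM with a 30 nM dissociation constant would score 100, enough to rival the lipoproteins. Histidine-rich glycoprotein would be a candidate. The scarce LDL could also fill up at your higher doses.

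Does the 60–80 kDa peak rule that out? No, because albumin would outcompete such a protein in wild-type plasma and could hide it in the same fractions. Saline and scrambled controls establish that knockdown is sequence-specific, but say nothing about the carrier. Equal potency could therefore appear with lipoproteins delivering very little, and we can't yet call the knockouts lipoprotein-carried.

So before the dose-response study, I'd run size exclusion on knockout plasma with labelled compound at concentrations spanning the expected exposure, alongside the same plasma depleted of lipoproteins. Go ahead with the two arms if most of the compound travels with lipoproteins and those peaks vanish on depletion. If much stays with other proteins, these animals can tell you whether albumin is required, but not how well lipoproteins deliver.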